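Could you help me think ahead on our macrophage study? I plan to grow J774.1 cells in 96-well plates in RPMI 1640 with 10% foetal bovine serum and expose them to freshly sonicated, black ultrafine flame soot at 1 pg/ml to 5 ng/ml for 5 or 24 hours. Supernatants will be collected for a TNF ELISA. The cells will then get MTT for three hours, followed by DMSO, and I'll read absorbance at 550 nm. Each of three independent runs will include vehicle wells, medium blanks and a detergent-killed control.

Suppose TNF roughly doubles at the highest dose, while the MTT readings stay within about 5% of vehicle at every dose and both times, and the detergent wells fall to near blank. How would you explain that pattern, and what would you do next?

Black particles absorb at 550 nm, so retained soot could in principle make up for lost formazan and hide cell death. The amount decides this. At 5 ng/ml, a 200 µl well holds 1 ng, or about 3 ng/cm² over its base. With a rough extinction of 10 m²/g, complete retention would add an absorbance of only about 0.0001. A typical MTT signal is 0.5 to 1, so masking even a 5% loss would take a few hundred times more soot. A nanogram is likewise far too little to adsorb a meaningful share of the tens of micrograms of MTT or its product.

The assay could also flatten if overgrown cultures exhausted the reagent or exceeded the linear range, which the detergent control would not reveal. However, roughly 10,000 to 30,000 cells, doubling about once in 24 hours, should remain within range. Agreement with the five-hour reading makes overgrowth a less likely explanation still.

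The cause of the TNF rise deserves more attention, because macrophages can respond to tens of picograms of endotoxin per millilitre. The soot would need to be roughly 1% endotoxin by mass to supply that, which is implausible for cleanly collected flame material. Contamination from the water or sonicator is more credible, but would also appear in vehicle that had been sonicated and diluted identically.

The pattern is best read as a modest inflammatory response at the top dose, without detectable loss of viable, metabolically active cells. The next step is to confirm the doubling against identically processed vehicle, with polymyxin B and an LPS control to check its attribution to soot. A tenfold to hundredfold extension of the dose range, with TNF mRNA or IL-6 measured alongside, would then show whether the response grows. Soot-only optical blanks become important as doses approach micrograms per millilitre.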